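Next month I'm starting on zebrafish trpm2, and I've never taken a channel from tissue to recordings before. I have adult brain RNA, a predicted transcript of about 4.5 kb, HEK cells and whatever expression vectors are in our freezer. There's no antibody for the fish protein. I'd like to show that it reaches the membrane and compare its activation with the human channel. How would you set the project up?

I'd record from untagged channels and make separate tagged versions for surface detection. Check your freezer vectors for built-in C-terminal tags. Triple HA there severely impairs human TRPM2 even though it reaches the surface, probably by disturbing the adjoining NUDT9H domain, whereas one copy is largely tolerated.

1. Check the predicted ends against brain RNA-seq, using RACE if they're doubtful.
2. Reverse transcribe about 1 µg RNA with oligo(dT), then amplify with a proofreading polymerase and primers in the untranslated regions. If that fails, assemble overlapping fragments or order synthesis.
3. Clone directionally into a CMV vector with a Kozak sequence and the native stop. Fully sequence several clones to distinguish variants from PCR errors. Put human TRPM2 in the same backbone.
4. Transfect about 1 µg per 35 mm dish with a little GFP plasmid, and record after 24 to 48 hours. Learn on the human channel first.
5. Use whole-cell ramps from −100 to +100 mV, with 100 µM ADP-ribose and 1 µM free calcium inside and 2 mM calcium outside. Expect nearly linear currents whose inward component collapses in NMDG. Include GFP-only and agonist-free controls.
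6. Compare ADP-ribose dose responses in pA/pF at one temperature, then peroxide responses by imaging.
7. Replace the native stop with a single HA followed immediately by a stop codon. The fish channel may tolerate tags differently, so check ADP-ribose and peroxide responses against each untagged channel, and try a single N-terminal HA if they change. Then do surface biotinylation with a cytosolic protein as the negative control.

If tagging fails, the untagged whole-cell currents themselves demonstrate surface expression.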